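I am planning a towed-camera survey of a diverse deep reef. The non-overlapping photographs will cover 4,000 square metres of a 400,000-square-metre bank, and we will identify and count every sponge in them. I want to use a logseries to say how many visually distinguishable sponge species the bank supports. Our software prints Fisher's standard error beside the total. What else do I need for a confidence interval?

You need a different standard error. Your photographs amount to a 1% area sample, and for a rich logseries community sampled that thinly, the real error is around three to five times the printed figure.

Calculate the area-based variance from your s species and n sponges, using the photographed area a = 4,000 and bank area A = 400,000. Get α by solving s = α ln(1 + n/α). Next come ω = aα/n and S = α ln(1 + A/ω). Put U = S − s, x = a/(a + ω) and X = A/(A + ω) into

V ≈ U + (U/α − X + x)² × α/(s/α − x).

The interval S ± 1.96√V covers the truth about 95% of the time under the logseries. That performance is unproven for clustered sponges along camera tracks, but this is the place to start. Check the approximation by refitting about 1,000 surveys simulated from your fitted model, and adopt the simulated interval if it is wider. That checks the calculation only, so present your final interval as assuming a logseries across the bank.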